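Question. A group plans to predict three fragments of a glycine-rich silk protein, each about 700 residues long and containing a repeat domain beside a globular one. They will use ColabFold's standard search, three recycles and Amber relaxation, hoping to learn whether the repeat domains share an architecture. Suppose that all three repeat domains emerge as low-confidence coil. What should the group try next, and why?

Model answer. The three negative results would come from similar material passed through the same preliminary step. A blind spot in that step would affect them all alike, so their consistency could not distinguish absent structure from absent evidence.

The step in question is the MMseqs2 search. It can give low-complexity repeats almost no aligned sequences, probably because compositionally biased matches are suppressed, and such regions tend to be predicted as coil. The group risks concluding that there is no common architecture. Extra recycles would supply no new sequences.

They should first measure depth per residue, since a total count can hide uncovered repeats. They should then search each unmasked fragment with Jackhmmer against UniRef90, small BFD and MGnify, merge the hits, and verify that coverage of the repeats has risen. A large gain is possible but not assured. Next they should generate five models per fragment with eight ensemble passes. A topology shared across runs and repeat domains is worth retaining even at a pLDDT around 50, and should be tested by diffraction or NMR.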